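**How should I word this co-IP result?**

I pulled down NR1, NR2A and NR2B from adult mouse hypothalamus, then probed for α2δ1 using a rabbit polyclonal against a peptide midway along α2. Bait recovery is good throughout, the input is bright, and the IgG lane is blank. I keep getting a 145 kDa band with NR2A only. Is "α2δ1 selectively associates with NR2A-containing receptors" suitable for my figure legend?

**Best answer:** Not yet. Those receptors also contain NR1, so that blank lane is suspicious. An internal antibody may miss one partner's pool of α2δ1 while detecting another's and the input. Differing sugars are a possible, unconfirmed cause.

Run each reduced precipitate on replicate blots with input and IgG, probing for the α2 N terminus and for δ1. Use gradient gels and 0.2 µm PVDF to keep the small δ1 chain. Count any subunit as associated when both signals repeatedly exceed IgG, regardless of your polyclonal. Write "no detectable association" only where every probe is negative.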